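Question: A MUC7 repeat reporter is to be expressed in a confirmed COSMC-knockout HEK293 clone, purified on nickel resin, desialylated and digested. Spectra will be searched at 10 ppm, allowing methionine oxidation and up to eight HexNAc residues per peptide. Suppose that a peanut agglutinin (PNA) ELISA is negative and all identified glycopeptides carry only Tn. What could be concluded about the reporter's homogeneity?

Model answer: The design takes an indirect block to be complete. Such blocks often leave a trickle of activity, which matters whenever the argument needs a true zero. In plant cells, an inducible gene for making the hormone auxin can promote callus growth with no inducer, so the supposed negative control already shows the effect.

Here the block removes a chaperone and spares the core 1 synthase, C1GALT1, some of which may fold anyway. MS can detect minor core 1 where PNA detects none, but only if the search permits it. The result therefore establishes that Tn is present and may overstate homogeneity. Not every laboratory sees residual core 1, so this preparation needs its own test.

The search should include Hex1HexNAc1 (+365.1322 Da) with HexNAc (+203.0794 Da) on serine and threonine, allowing mixed forms and enough modifications to fill every site. Candidates should be checked for the m/z 366.140 oxonium ion and localised by electron-transfer fragmentation. If core 1 must be absent, the reporter should be made in a C1GALT1 knockout and verified.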